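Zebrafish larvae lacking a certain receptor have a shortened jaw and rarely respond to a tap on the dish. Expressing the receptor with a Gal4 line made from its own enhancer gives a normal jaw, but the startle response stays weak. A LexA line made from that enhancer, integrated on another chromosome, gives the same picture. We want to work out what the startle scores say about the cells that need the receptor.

Suppose, for illustration, that deficits add. Rescued larvae score R = W − M − F, where W is wild-type performance, M the uncorrected mutant deficit, and F any harm from the construct itself. Blaming missing cells assumes F = 0. Yet the enhancer fragment could spare jaws and impair startle, and both lines contain it.

Therefore measure each driver alone in matched normal fish at equal copy number: D = W − F, giving M = D − R. Additivity is uncertain, and such interference is documented only narrowly, in flies. If D is low, rescue instead with an unrelated, independently harmless driver covering those cells.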